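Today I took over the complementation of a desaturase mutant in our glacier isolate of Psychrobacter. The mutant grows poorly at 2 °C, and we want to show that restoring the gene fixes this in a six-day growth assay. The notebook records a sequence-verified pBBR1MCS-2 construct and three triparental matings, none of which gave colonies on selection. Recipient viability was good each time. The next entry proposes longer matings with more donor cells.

What catches my eye is that every attempt relied on the pBBR1 replicon, with no evidence that this isolate maintains it. That replicon can fail in Psychrobacter, and if it does here, more donors will just deliver more DNA that is never copied. I cannot assume this explanation, since findings differ among laboratories and the unmodified vector can complement in at least one strain.

I will get pPS-BR, which carries a native Psychrobacter replication region, and set up two matings with the mutant on the same day. One gets the empty shuttle and the other gets empty pBBR1MCS-2. I will express each yield as transconjugants per recipient. If the shuttle alone succeeds, replication is my leading explanation. If both succeed, I will suspect the old construct or its donor. If neither does, I will verify transfer using a permissive recipient, then review selection, restriction and replicon choice.

Before moving the desaturase gene, I will reisolate intact vector from purified transconjugants and score the resistant fraction after six days of antibiotic-free growth at 2 °C. Then I will reclone into the backbone that proved reliable.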